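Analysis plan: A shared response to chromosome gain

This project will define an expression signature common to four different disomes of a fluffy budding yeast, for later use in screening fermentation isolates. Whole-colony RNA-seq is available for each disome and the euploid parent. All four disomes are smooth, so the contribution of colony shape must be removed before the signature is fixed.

We will profile cis3Δ alongside these strains, first confirming smoothness and largely preserved FLO11 expression, because its suitability may vary with background. A gene will be removed as shape-related only if its dosage-corrected fold change is similar in cis3Δ and the other smooth strains. We expect few removals, since flattening alone can leave expression nearly unchanged.

Overlap with flo11Δ alone will not justify removal. That deletion affects many genes, including regulators upstream of FLO11, and imitates FLO11-repressing aneuploids, so filtering on it could erase much of the signature.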